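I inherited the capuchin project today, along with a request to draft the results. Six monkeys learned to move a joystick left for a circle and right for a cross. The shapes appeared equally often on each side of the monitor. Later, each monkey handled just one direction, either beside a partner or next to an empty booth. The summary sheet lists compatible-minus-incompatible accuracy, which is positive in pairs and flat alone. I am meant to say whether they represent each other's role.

What catches my eye is that doing nothing was never a correct answer in training. Why would a monkey left with one direction start sitting out crosses? If she pushes every time, she gets all circles right and all crosses wrong, on either side. That is 50% minus 50%, and a sheet of differences would hide it.

So I need the raw logs. For each monkey and condition, I'll calculate accuracy, pushes per go trial (H) and pushes per no-go trial (F). If solo H and F both sit near one, I can't claim co-representation, however significant the interaction.

In that case I'll ask for time to teach withholding with central shapes, first with errors prevented, then allowed, paying for correct stillness too. I'll stretch the wait from a second to the whole window and rerun every condition, watching that H stays well above F.

The effect might then turn up beside the empty booth, which would mean it needs no partner. Support for that outcome is slim and other groups' findings vary, so I have to see what these six do.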